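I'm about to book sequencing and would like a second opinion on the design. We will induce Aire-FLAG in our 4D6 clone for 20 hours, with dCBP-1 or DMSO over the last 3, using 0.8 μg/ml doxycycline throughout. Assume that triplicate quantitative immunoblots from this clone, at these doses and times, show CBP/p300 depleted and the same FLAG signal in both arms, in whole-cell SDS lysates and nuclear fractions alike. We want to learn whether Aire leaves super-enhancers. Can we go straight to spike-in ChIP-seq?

Yes, go ahead with 0.8 μg/ml in both arms. A shared dose becomes a concern when the drug changes how much induced protein the cells contain. That happens with Gal4DBD-CTT, a fusion carrying Aire's tail, which climbs slightly in 4D6 cells over 24 hours of CBP/p300 degradation. Since spike-ins do not account for abundance, such a difference would call for retuning doxycycline in the drug arm.

Your blots settle the matter for this experiment. They are replicated, follow the ChIP schedule, cover total and nuclear Aire, and show that the degrader works. Cutting doxycycline now would risk leaving the treated cells short of Aire and exaggerating any loss of binding.

Grow biological replicates exactly as for the blots, and crosslink both arms together at 20 hours. Add the same proportion of spike-in chromatin to each sample, set aside inputs, and immunoprecipitate with anti-FLAG. Then compare normalised signal across a super-enhancer set defined in advance. Read a reproducible decrease as reduced Aire occupancy, and book the run as designed.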